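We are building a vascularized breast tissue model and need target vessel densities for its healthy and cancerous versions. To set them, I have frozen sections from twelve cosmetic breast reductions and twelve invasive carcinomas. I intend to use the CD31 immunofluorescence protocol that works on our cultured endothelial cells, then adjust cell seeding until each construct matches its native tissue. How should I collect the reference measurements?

The most important change is to stain the reference tissue for CD36 as well. Healthy lobules can contain a majority of capillaries that show CD36 but no detectable CD31, whereas carcinoma vessels largely have the reverse profile. Your protocol could set the healthy target at perhaps a third of its proper value while getting the cancer target about right. Von Willebrand factor tends to miss the same capillaries, and CD36 alone would miss tumor vessels.

Not every laboratory finds this, and frozen sections may reveal weak CD31 differently from paraffin sections, so establish the size of the effect in your own material.

1. Label CD36, CD31 and vimentin in separate channels on each section. Vimentin helps distinguish vessels from plasma cells, which can carry CD31.
2. Define background by omitting primary antibodies. Optimize CD31 on lobular capillaries, since cultured cells and large vessels cannot establish sensitivity there.
3. Draw separate regions for stroma within lobules, between lobules and within tumors. Sample each without reference to CD31 brightness.
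4. Remove adipocytes by morphology. In a few specimens, confirm that the remaining CD36-only structures have laminin sheaths, contain single-file red cells where preserved, and join CD31-positive vessels.
5. Score every vascular profile with either label once. Treat adjoining CD36-positive pericytes as part of that profile.
6. Add the CD36-only, CD31-only and double-positive counts, and divide by the region's area to obtain your target.
7. Divide the CD36-only count by the total to find what your original protocol would have missed. Repeat at several reasonable thresholds to obtain a range.

Match the healthy construct to the compartment it represents, because lobules are much richer in capillaries than the stroma between them. Score the constructs with the same panel, validating it again there, and compare class proportions too. A construct can reach the right density while having a different vessel phenotype.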